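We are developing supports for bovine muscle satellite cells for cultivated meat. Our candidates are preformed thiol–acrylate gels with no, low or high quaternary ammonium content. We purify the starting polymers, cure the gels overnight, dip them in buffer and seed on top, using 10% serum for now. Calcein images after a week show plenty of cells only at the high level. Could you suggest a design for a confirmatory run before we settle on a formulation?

Build the run around a comparison of dipped gels with gels dialyzed after curing. Clean starting polymers can still yield a gel that discourages cells, probably because free polymer or solvent remains inside. High charge can compensate, so simply repeating your protocol could reproduce a misleading ranking. Your uncharged and low-charge candidates might improve severalfold or more.

Start by casting all three formulations for dialysis. Keep the cured gels in a large excess of water for several days, with fresh water daily. Do not assume that one night will do. Include several durations for the neutral gel, and adopt the one beyond which cell counts stop rising.

Cast two more full sets, timed for the same seeding day. One gets your usual dip. The other gets the dip and an hour in 70% ethanol, which tests extraction by ethanol alone. Disinfect the dialyzed set with the same ethanol treatment. Then give every gel three sterile PBS washes and one hour in medium at 37°C. Measure stiffness and swelling on spares in PBS, because ester links may hydrolyze during soaking.

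Seed all sets together, with tissue culture plastic controls, and repeat with independent cell preparations. Take a count within a few hours to capture attachment before growth. On days 3 and 7, record live cells per mm², spread area and circularity, which is 4π × area/perimeter². Numbers can recover while cells remain rounded. Do not judge cleanliness from dead staining, as cells that never attach are lost.

For each treatment, divide charged-gel density by neutral-gel density, and test the charge-by-purification interaction in a two-way ANOVA on biological replicates. A ratio approaching one through neutral recovery means you can do without cationic groups.

This effect has little evidence beyond one tumor line in serum. Satellite cells may need adhesive motifs, and you should repeat the comparison if you go serum-free.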